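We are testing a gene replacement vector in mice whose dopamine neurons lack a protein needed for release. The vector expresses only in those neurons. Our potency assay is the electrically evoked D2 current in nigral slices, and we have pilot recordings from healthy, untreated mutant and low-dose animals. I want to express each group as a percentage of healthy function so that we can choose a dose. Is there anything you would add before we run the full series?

Yes, I would read the assay with norepinephrine axons inhibited. Electrical pulses drive them alongside dopamine neurons, and they generate D2 current whether or not your vector works. That background hardly shows in healthy tissue, but it can be something like half the signal in a severely impaired animal. Weak doses would therefore appear closer to healthy function than they are.

Run the same sequence in every group. Evoking one response per minute, average three baseline peaks. Superfuse the α2 agonist UK14,304 at 1 µM for roughly eight minutes, and average three more once they level off. Finish with eight minutes of 1 µM idazoxan, which should reverse the inhibition if the cell has held up.

Using one average per animal, calculate percent of healthy function as 100 × group mean in UK14,304 / healthy mean in UK14,304. Choose your dose from those values, keeping the drug-free percentages for comparison.

Avoid subtracting a borrowed percentage, because the background may change with electrode and location. Remember too that restored current need not mean proportionally restored release.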